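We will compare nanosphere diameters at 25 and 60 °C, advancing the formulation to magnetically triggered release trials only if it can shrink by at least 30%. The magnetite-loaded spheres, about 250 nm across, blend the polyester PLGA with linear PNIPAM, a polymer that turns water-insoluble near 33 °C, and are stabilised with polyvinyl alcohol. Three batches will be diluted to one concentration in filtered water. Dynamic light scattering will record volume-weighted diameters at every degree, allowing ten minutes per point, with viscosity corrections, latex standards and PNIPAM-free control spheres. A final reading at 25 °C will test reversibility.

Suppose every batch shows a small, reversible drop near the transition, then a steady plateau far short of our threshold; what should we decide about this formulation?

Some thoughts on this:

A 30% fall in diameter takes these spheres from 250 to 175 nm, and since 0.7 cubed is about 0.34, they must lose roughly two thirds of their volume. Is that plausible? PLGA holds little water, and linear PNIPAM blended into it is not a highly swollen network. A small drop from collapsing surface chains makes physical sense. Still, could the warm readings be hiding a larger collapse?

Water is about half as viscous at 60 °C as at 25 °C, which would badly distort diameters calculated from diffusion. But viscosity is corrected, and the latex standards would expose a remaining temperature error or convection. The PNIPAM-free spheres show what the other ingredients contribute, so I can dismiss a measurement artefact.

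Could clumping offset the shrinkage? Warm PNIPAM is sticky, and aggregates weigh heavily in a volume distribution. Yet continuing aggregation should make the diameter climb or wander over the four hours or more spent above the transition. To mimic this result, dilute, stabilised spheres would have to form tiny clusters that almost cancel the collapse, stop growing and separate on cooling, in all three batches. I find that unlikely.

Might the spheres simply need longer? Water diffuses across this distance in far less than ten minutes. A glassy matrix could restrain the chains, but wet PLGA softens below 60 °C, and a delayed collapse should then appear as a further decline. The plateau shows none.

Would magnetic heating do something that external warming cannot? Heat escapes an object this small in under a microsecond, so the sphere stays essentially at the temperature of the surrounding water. The field could, however, warm the whole suspension much faster than this programme, which averages 0.1 °C per minute. Does the route to 60 °C matter? Without crosslinks, the chains could settle into different long-lived arrangements, and a plateau would show only that one of them is stable.

That is grounds for suspicion, but the direction and scale are experimental findings and do not follow from the design. Heated quickly in water, these blends can roughly halve their diameter, while slow heating can leave a drop below 10%. Waiting does not erase the difference. They may break into smaller particles, which would avoid having to expel so much water, although that mechanism is uncertain.

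I would not reject the formulation yet. Take each batch directly from 25 to 60 °C at 10 °C per minute or faster, recording the rate achieved and confirming recovery on cooling, and apply the 30% threshold to that result. The evidence covers few formulations, so passing is plausible rather than assured.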